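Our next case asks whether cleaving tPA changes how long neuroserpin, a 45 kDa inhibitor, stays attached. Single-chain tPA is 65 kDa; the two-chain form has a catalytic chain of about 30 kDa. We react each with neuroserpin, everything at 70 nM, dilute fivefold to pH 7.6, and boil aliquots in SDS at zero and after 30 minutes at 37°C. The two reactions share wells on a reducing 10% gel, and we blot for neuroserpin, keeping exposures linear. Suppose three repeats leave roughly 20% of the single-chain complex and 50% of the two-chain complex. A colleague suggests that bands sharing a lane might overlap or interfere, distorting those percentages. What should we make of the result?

Your colleague's concern depends on where the bands run. The single-chain complex should appear at about 110 kDa. Reduction separates the two chains of cleaved tPA, leaving neuroserpin attached only to the catalytic chain, so that complex should appear at about 75 kDa. Free and cleaved neuroserpin run at about 45 kDa and slightly below. A 10% gel separates these comfortably, and it would take gross smearing to merge the complexes. With at most 14 nM complex in each diluted reaction, you are loading only nanograms, so crowding or competition for membrane is implausible. The samples are also denatured before they meet, so they cannot react in the well. Any difference in transfer efficiency between the two sizes cancels when each band is divided by its own time-zero value.

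The other possibility is that a band contains some of the wrong species. Incomplete reduction would leave two-chain complex at 110 kDa, but that would make the single-chain complex look more stable and shrink your difference. A little two-chain tPA in the single-chain stock would add to the 75 kDa band, but it would be the same complex, decaying at the same rate. Neither is likely to create a gap of 20% against 50%. Sharing lanes does pool the released neuroserpin, so you cannot assign that band to either reaction, but your calculation does not use it.

I would take the result at face value: neuroserpin stays attached longer to two-chain tPA at pH 7.6 and 37°C. If decay is first order and little new complex forms after dilution, the half-lives are roughly 13 minutes for single-chain and 30 minutes for two-chain tPA, a little over a twofold difference. Those are rough estimates from a single interval, but there is no need to rerun the samples in separate lanes.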